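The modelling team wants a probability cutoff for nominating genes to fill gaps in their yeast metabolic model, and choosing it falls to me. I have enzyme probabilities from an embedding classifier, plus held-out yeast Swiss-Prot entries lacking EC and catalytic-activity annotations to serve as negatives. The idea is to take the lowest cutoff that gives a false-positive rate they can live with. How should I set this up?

Any cutoff inherits the labels behind it. Across well-annotated microbial Swiss-Prot, only around 60% of negatives defined like this have evidence for a noncatalytic role, and some now have catalytic annotations. My yeast subset needn't match that share, but raising the cutoff to silence every flagged negative could discard genes we want.

So I'll grade the negatives first, without their scores, from current names, families, EC and reaction fields, catalytic Gene Ontology terms and cautions. After screening for pseudoenzymes, inhibitors and noncatalytic subunits, I'll separate enzymes (explicit annotation), likely enzymes (strong suggestion), nonenzymes (supported noncatalytic role, nothing catalytic) and uncertain cases. I'll note each group's size and mean probability.

At each candidate cutoff, I'll compute the fraction flagged among all negatives and again without the two enzyme groups. A material drop shows that the rate there depends on doubtful labels. The lower value still isn't the true error rate, so I won't promise it as one. I'll choose the cutoff with both curves in view and quote its rate as calls among proteins lacking enzyme annotation.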